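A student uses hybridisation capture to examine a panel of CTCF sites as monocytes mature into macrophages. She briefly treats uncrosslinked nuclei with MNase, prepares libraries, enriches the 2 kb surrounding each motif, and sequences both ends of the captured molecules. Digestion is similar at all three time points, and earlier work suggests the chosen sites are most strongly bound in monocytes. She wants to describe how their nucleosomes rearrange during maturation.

**Question 1. Which molecules should represent the flanking nucleosomes, and why?**

She should begin with those of 162–188 bp, because brief digestion leaves many nucleosomes with linker attached. In native chromatin, sites occupied by CTCF or REST can release particles protecting roughly 122–137 bp, and some protect more. Capture happens afterwards and does not remove this overlap. The customary 130–200 bp selection could thus make altered factor binding look like nucleosome rearrangement. She should sacrifice 138–161 bp, although it includes 147 bp, and follow 122–137 bp independently.

**Question 2. How does she build and validate the profiles?**

The limits derive from a single protocol, and laboratories disagree about the central fragments, so she first plots length against motif-to-midpoint distance in monocytes. Her long class must begin beyond the lengths where the central cluster dies away, yet preserve its neighbours. A pooled length histogram lacks the positional information to show this.

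With the same limits at every time point, she counts each class's midpoints in 10 bp bins, smooths across three bins, and divides by the average over the plotted interval. The curves describe positioning and cannot give absolute occupancy. Separation has worked if bound motifs show a peak of short molecules and a trough of long ones between arrays. She then clusters sites on monocyte central signal and displays both classes for those fixed clusters throughout maturation, since subsets may behave differently.

**Question 3. Suppose the central peak weakens while the arrays remain. Has CTCF gone?**

She cannot tell yet. The peak may include fragile nucleosomes, which the long class could miss, and CTCF depletion generally disrupts arrays and lets nucleosomes cover the motif. She needs CTCF ChIP at each time point, because arrays do not prove binding either. She also needs H3 ChIP from light and heavier digests, where a digestion-dependent fall in central H3 would point to fragile nucleosomes.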